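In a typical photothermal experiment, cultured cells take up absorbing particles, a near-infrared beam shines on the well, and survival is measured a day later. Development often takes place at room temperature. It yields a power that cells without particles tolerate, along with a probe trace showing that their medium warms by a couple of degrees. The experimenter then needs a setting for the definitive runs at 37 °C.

The procedure follows from what sets the temperature of the cells. For a fixed geometry and exposure, write it approximately as T = T₀ + kP, where T₀ is the starting temperature, P is power and k is the warming per watt at the cell layer. If injury begins at temperature D, the highest tolerated power is (D − T₀)/k.

Dividing the limit at 22 °C by the limit at 37 °C cancels k and leaves (D − 22)/(D − 37). For D between 41 and 45 °C, this ratio runs from about five to about three. A power near the bench limit is therefore several times too high for warm cells.

Adding the probe's rise to 37 °C predicts safety only by assuming that the probe measures k. A probe outside the beam may understate it, and a thermal dose computed from that trace inherits the error. This model is plausible but unproven, and experimental support is narrow, so use it to choose a search range.

Presume that the old power is harmful. Since the new limit may be only 0.2 to 0.33 of it, test 0, 0.1, 0.2, 0.3, 0.4 and 0.5 times that power on particle-free cells at 37 °C. Since k depends on the apparatus, use the final plate, volume, heater and duration. Since D depends on the cells, repeat for every line.

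To isolate the light's effect, divide the blank-subtracted metabolic signal at 24 hours by that of unlit wells warmed for the same time. Count cells as well as staining for death, because losses may leave no visible remains. Select a power beneath the earliest decline in any line, requiring, for example, 90% viability over three experiments.

Finally, determine a nontoxic particle concentration, load, and wash. Among wells given nothing, light, particles or both, only those given both should suffer. Record T₀ and power divided by beam area. The resulting limit applies to this culture setup and does not extend to tissue.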